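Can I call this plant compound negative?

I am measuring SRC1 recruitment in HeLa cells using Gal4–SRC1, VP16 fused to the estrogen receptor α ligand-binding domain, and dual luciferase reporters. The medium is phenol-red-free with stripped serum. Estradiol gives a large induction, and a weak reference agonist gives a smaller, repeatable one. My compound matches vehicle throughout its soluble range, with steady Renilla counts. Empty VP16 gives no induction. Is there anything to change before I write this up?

A two-hybrid signal depends on the receptor being able to form a working complex, which can involve a partner even when Gal4 handles DNA binding. This matters for FXR, which pairs with RXR. Without cotransfected RXR, real coactivator recruitment to FXR can go undetected, sometimes even with a potent agonist. The same possibility is worth checking for other RXR partners.

Your receptor is estrogen receptor α, which forms homodimers and does not need RXR. There is no reason to add that plasmid, and your weak reference agonist shows that the assay already detects modest responses.

Go ahead with the ordinary analysis. Divide firefly by Renilla for each well, then divide by the mean vehicle ratio from the same transfection mix. Plot the concentration series beside both reference agonists, showing the variation between independent transfections.

You can report no detectable SRC1 recruitment over the concentrations tested in these cells. Keep the claim to that coactivator and to agonist activity, since detecting antagonism would require testing your compound together with estradiol.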